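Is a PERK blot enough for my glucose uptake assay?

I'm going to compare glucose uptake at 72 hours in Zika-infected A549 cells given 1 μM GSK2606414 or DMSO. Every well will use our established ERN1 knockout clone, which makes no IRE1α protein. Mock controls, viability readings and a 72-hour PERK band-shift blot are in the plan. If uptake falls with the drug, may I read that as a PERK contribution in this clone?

Yes. The usual worry with this drug arises in Zika-infected A549 cells that express IRE1α. There it partially lowers IRE1α phosphorylation at 48 and 72 hours as well as blocking PERK, so late phenotypes cannot be assigned to PERK alone.

Your clone has no IRE1α in either treatment group. Whether the drug reaches that sensor off target or through PERK, there is nothing here for it to lower. Run the assay as planned, and with the PERK shift blocked in viable cells, report reduced uptake as evidence that PERK supports glucose uptake in this clone.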